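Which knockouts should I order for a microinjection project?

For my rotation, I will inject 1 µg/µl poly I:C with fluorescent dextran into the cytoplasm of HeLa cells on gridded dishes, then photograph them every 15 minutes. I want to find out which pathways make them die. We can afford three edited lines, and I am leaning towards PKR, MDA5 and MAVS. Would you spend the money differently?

Rapid death after this injection reflects two cooperating pathways, one through PKR and the other through TRIF, the TLR3 adaptor. Losing MDA5 or MAVS alone will not save the cells, so your selection would reveal only PKR.

Expect most parental cells to die within roughly six hours. Removing PKR prevents efficient killing, removing TRIF gives partial protection, and removing both gives complete protection. Also pretreat some parental dishes for six hours with 20 µM chloroquine. This acidification inhibitor reduces death, although that does not prove the injected RNA enters endosomes.

To see the cooperation, express gyrase B–PKR in the PKR knockout. Activate it with 10 nM coumermycin A1, add 5 µg/ml poly I:C to the medium, or do both, and film for 12 hours. External RNA barely kills and PKR alone kills around half, yet the pair kills almost everything. PKR makes TRIF signalling deadly at least partly by reducing cFLIP, which restrains caspase 8.

Order the PKR knockout, the TRIF knockout and the double.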